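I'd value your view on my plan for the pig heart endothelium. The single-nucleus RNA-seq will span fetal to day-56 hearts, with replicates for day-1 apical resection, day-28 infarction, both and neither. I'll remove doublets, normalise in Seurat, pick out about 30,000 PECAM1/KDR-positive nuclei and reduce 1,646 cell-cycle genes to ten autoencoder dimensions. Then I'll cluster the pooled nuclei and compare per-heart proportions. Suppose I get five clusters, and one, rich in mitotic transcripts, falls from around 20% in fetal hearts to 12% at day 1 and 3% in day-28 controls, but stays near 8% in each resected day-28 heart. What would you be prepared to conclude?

Let's follow a cycling endothelial cell from the heart into that cluster. At isolation we discard its cytoplasm, and if its nuclear envelope has broken down for mitosis, we probably lose it altogether. However, mitosis takes roughly an hour, whereas mitotic transcripts accumulate over several hours of late S and G2, when the nucleus is intact. We therefore capture mainly cells approaching division. The loss should be proportionally similar across groups and would not turn 3% into 8%.

Next our nucleus passes the PECAM1/KDR selection. Could a cycling neighbour or its RNA come along? To explain the difference, contamination would have to supply an extra one in twenty endothelial nuclei in every resected heart. That is unlikely after doublet removal, and ambient RNA tends to spread thinly across nuclei rather than give a subset a coherent mitotic programme.

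Then we compress and cluster. Using cell-cycle genes encourages the algorithm to cut a continuum into pieces, so five clusters need not mean five endothelial subtypes. But we pooled the nuclei, so every heart faces the same boundaries. Moving them would change the absolute percentages much more readily than the ordering. The fall from 20% to 12% to 3% also fits the expected slowing of growth with maturation.

We can conclude that the share of endothelial nuclei in a G2/M-like state declines with development, and that day-1 resection leaves it between two and three times the age-matched control level at day 28. That is good evidence of elevated endothelial cell-cycle activity four weeks after injury, most plausibly greater proliferation, since endothelial cells generally divide rather than becoming multinucleated as pig cardiomyocytes do. The 8% is a share of recovered nuclei rather than a division rate, and a further claim of new vessels or improved infarct repair would need tissue evidence.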